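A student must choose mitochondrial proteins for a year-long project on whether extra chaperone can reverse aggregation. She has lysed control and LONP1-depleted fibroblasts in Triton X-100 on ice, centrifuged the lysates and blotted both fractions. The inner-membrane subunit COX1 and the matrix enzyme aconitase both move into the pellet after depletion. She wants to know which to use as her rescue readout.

**Can she choose from these blots?**

Not yet. Mild detergent can leave easily dispersed membrane proteins pelleting alongside resistant aggregates, so COX1 could mislead her.

**What should she run first?**

She should halve each lysate, sonicate one half in its detergent (eight 5-second pulses on ice), then spin both at 20,000 × g and compare pellet/(pellet + supernatant).

**Which result qualifies a readout?**

Its excess over control must survive sonication. If COX1 is released while a known matrix aggregate stays pelleted, it is sonication-sensitive and a poor basis for claiming aggregate rescue.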